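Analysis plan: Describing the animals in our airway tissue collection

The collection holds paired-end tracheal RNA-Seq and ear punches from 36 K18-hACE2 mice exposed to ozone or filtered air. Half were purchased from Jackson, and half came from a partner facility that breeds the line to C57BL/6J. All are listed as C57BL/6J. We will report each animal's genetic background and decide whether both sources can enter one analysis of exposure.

Reads from K18-hACE2 mice can contain an Nnt exon that pure C57BL/6J mice lack. The line's founders were C57BL/6J × SJL/J, and an intact allele may be present throughout a purchased group or linger in part of a backcrossed one. We will therefore determine Nnt status in all 36 animals before assigning any background.

Targets. We will extract exon 2, outside the deletion, and exon 9, inside it, from a full-length transcript. Because numbering varies, we will verify their positions against the deleted interval.

Counting. BBDuk will search each mouse's unaligned reads for exact 31-base matches to each target. A pair will contribute one count if either mate matches. Gene-level quantification is unsuitable because the mutant allele is transcribed and the standard genome shares the deletion.

Calls. Animals with convincing counts for both targets will be classed as having an intact allele. Those with plentiful exon 2 and no exon 9 will be provisionally classed as homozygous deleted. Those with scant counts for both will remain unknown.

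Depth. For every provisional deletion, we will calculate E = 0.5 × exon 2 count × R, where R is the exon 9 to exon 2 ratio in similarly prepared carriers. The factor 0.5 allows for heterozygosity. The call will stand only if E comfortably exceeds five.

Confirmation. Ear punch PCR distinguishing both alleles will establish zygosity and decide borderline cases, including any for which R is unavailable.

Pooling. We will cross-tabulate genotype with source and exposure. It will enter the model where it varies independently of them. Otherwise, we will declare the confounding.

Reporting. Genotype, supplier and breeding history will occupy separate columns. Carriers will be described as not pure C57BL/6J, without inferring the donor strain. We will not treat deletion as proof of purity, attribute source differences to Nnt alone, or extrapolate to current supplier stock.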